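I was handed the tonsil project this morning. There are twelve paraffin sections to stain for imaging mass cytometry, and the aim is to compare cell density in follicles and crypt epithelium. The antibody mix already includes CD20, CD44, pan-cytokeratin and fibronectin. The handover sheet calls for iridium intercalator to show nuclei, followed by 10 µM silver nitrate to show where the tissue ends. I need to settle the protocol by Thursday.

My counts depend on trustworthy nuclei, so I will skip the silver. Even this dilute, it can form flakes with the iridium stain, and I might count them as cells. Hiding the silver channel would not remove their iridium.

My antibodies can provide the boundary instead. I will rescale CD44, pan-cytokeratin and fibronectin so that each channel's 0.5th percentile becomes zero and its 99.5th becomes one, clip anything outside that range, and average those that stain well. That image goes into segmentation alongside iridium.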